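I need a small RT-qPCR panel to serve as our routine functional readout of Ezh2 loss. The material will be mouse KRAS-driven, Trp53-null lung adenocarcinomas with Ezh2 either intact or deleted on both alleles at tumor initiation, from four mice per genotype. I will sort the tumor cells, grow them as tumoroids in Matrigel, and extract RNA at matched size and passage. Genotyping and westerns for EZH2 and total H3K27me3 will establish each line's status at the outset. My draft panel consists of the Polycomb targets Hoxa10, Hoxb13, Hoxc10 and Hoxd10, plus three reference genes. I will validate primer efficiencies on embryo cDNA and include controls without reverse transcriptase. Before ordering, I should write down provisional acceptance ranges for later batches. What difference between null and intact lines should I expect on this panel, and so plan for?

Removing a repressor raises a transcript only if the gene's other restraints also give way and the cell has factors that activate it. My four genes are classic Polycomb targets, but that describes how they are marked, which is a weaker guide to what these tumoroids will express.

Deletion at initiation leaves many divisions for old H3K27me3 to be diluted, so insufficient time is not a concern. Genotyping and westerns will identify tumors that escaped deletion, sorting limits stromal RNA, and matching size and passage reduces culture differences. Embryo cDNA will show that the primers work, although it cannot show that a lung tumor cell will transcribe their targets.

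What would turn these particular genes on? All four are posterior Hox genes, normally associated with regions far behind the foregut from which the lung arises. Their activators may be scarce here. Hox clusters are also among the most securely repressed Polycomb domains. EZH1 can preserve local methylation despite a large fall on a western, and PRC1 or DNA methylation may maintain silence as well. Lung tumors can express posterior Hox genes abnormally, so individual lines may switch on one or two, but I have no grounds to expect that consistently. Because my four choices share the same weakness, they could all fail together.

In that event, a true null line would look intact, and an acceptance range demanding induction would reject good batches. Values near the detection limit could also produce impressive fold changes from a handful of molecules, which four mice per genotype would not make dependable.

I will plan for no reliable separation on this panel, with most values above roughly 33 cycles or undetected in both genotypes, and occasional increases in individual null lines. I am only moderately sure of that, but it is enough to withhold acceptance ranges. Before ordering, I will sequence RNA from the eight verified lines and build the panel and its ranges from well-expressed Polycomb targets that rise in every null.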